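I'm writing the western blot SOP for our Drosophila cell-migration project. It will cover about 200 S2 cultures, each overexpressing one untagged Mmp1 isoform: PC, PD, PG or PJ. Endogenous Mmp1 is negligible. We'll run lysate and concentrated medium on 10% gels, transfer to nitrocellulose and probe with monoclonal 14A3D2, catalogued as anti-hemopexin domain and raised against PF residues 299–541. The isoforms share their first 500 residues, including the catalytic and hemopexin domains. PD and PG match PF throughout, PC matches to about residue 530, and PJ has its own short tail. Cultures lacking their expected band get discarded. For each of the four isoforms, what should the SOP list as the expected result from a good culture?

A missing band will cost a culture, so I need a blank lane to mean the same thing for every isoform. All four share the host cells, gel, membrane and antibody. Proteins of roughly 55 to 65 kDa will resolve and transfer well, and negligible endogenous Mmp1 means background won't rescue a failed culture. Different tails could change whether the protein stays with the cells or is released, but I'm running both fractions and can accept either.

The tails also differ in how much of the immunogen they contain. The catalogue says hemopexin domain, which all four have, but residues 299–541 run 41 residues past the shared sequence. A monoclonal recognises one site, and the label may simply describe the fragment injected. I have no mapping that places that site before residue 500.

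PD and PG contain the whole immunogen, so they are safe wherever it binds. PC lacks about the last eleven residues, and PJ lacks all 41. That is only a sixth of the immunogen for PJ, but an exposed, probably flexible tail makes a good antibody target, particularly one that survives denaturation. I can't treat length as a fair measure of the odds. Both could well be detected, with PJ the more doubtful.

If the site is missing, every good culture of that isoform will look like a failure, while a PD positive control and the loading control look perfect. Repeating the blot would only confirm the mistake. An antibody against the shared catalytic domain removes that dependence on the tail.

I'll list PD and PG as confidently 14A3D2-positive, near their predicted sizes in lysate or medium. For PC and PJ, I'll write "14A3D2 detection unverified; a good culture may be blank." That is an unproven risk, greater for PJ. Their expected result will be an appropriately sized band in either fraction with a catalytic-domain antibody, and only that blot will decide whether they are discarded.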